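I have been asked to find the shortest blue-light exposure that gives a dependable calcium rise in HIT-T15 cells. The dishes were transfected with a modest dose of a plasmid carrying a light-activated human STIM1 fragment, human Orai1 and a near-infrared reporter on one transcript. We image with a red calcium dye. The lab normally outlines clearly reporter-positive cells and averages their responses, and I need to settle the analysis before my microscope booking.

Could choosing clearly positive cells mislead me? It could if the STIM1 fragment had to rely on the cells' own Orai. In this β-cell line, responses to the actuator alone can shrink as expression rises, so the easily seen cells would understate what the light can do. Our plasmid, however, supplies the matching human channel on the same transcript. That makes responses largely independent of brightness, so I will use the lab's normal selection.

1. I will keep the dishes dark, load the dye under dim red light, and find fields through the near-infrared channel so that nothing is activated early.
2. I will outline healthy, clearly positive cells using one threshold for all dishes. I will choose them before viewing their responses and keep any that then fail to respond.
3. I will record an unstimulated baseline, subtract background, and average those frames to obtain F0 for each cell.
4. I will give each dish one exposure duration at a fixed light intensity. Reporter-negative cells will control for light artifacts, and a dish without blue light will control for drift.
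5. I will calculate (F − F0)/F0 at a fixed time after light onset. About 100 seconds is a sensible start for the human actuator, but I will inspect the traces in case brief exposures peak earlier.
6. I will average the cells within each dish, repeat with independent transfections, and plot both the mean response and the fraction responding against exposure duration.
7. I will recommend the shortest exposure that consistently lifts most cells well above the variation in the controls.

Nothing here calls for another construct or a special search for faint cells. The ordinary averages will answer the question.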